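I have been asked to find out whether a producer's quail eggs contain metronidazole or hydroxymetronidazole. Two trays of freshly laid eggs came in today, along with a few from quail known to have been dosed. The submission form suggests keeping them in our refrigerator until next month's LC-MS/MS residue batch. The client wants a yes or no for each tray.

A quick "no" next month could miss residues that are present today. Hen eggs can lose well over half of both compounds during a month's refrigeration, yet keep them at −20 °C. I will therefore homogenise these today, assay a portion and freeze single-use aliquots. The evidence is slim even for hens, so I cannot assume the same rates or frozen stability in quail. I will remeasure the dosed birds' aliquots in replicate against fresh standards and divide by today's values before trusting any negative obtained after storage.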